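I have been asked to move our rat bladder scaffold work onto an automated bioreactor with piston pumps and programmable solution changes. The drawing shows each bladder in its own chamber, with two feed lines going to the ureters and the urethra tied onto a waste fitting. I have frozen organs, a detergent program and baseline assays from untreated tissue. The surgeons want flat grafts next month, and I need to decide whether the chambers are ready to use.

The waste fitting worries me most. Whatever drives the flow, a bladder with only its urethra for an exit will fill. I would expect roughly double or triple the leftover DNA, along with a thinned wall depleted of collagen and glycosaminoglycans. Stretch and slow washout are plausible reasons, though neither is confirmed.

Flat grafts don't require a closed organ, so I'll cut away each apex and mount the opening over an unrestricted chamber drain. I'll feed both ureters through 26-gauge needles at 3 ml/min per bladder, starting with water. If anything bulges or backs up, I'll clear the drain or enlarge the cut.

Then I can program 6 hours of 1% Triton X-100, 1 hour of deionized water, 2 hours of 1% SDS and a 24-hour water rinse.

This rig is untested, so I'll compare the first scaffolds with native tissue for DAPI staining, thickness, and DNA and matrix content per dry weight. Should I find thin walls with nuclei, I'll revisit the outflow before touching the timer.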